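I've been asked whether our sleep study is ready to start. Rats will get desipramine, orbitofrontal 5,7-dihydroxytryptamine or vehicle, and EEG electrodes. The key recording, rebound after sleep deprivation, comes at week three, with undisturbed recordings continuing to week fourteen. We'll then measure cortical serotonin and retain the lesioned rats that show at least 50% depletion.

Most people would ask about damage to noradrenaline fibers, but the desipramine is there to protect them.

I'm more bothered that one final measurement must vouch for a state eleven weeks earlier. Living tissue replaces and compensates, so a change can come and go unseen. During allergen challenge in mice, a dye meant for lung macrophages briefly appears in dendritic cells, possibly through engulfment, and checks at the start and finish miss it.

Our unseen episode would be the depletion itself. Orbitofrontal serotonin is down about 80% at three weeks and, unlike medial prefrontal serotonin, can recover fully by about three months. Our rule could discard nearly every properly lesioned rat.

So I'll drop that rule and expect near-sham terminal values. I'll request a separate cohort with identical infusions and its own shams, collected at week three. Verification will be powered on those animals: about four per group if the SD is 30 percentage points, plus spares.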